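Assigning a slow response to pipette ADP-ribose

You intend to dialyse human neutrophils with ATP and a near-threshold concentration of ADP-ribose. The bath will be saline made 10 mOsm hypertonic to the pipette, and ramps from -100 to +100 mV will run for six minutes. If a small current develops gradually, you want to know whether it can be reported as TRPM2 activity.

Problem: These conditions also bring on the "swelling-activated" anion current, despite the extra bath osmolarity. Within five minutes it reaches at least tens of picoamperes at the top of the ramp, so gradual growth does not identify TRPM2.

Fix: Perforated patch avoids this current but cannot deliver ADP-ribose. Instead, substitute gluconate for bath chloride and most pipette chloride, maintaining 154 mM ionic strength inside. Gluconate retains roughly a sixth of chloride's permeability, so also put 100 µM NPPB in the bath. Its inhibition is established in chloride, though it has had no controlled comparison in gluconate. Make sure a clear TRPM2 response survives the drug.

Before dropping the blocker: Record several cells in the gluconate solutions with NMDG replacing permeant cations, preserving osmolarity and ionic strength. Suppress proton current with 100 µM free zinc, allowing for gluconate binding. Run your ramps from break-in for all six minutes. Growth reveals contamination without identifying its source. If it is negligible beside your expected signal, omit NPPB. Otherwise compare NPPB with vehicle. Keep it if it removes the growth, and if it fails, move to perforated patch with a bath-applied stimulus.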